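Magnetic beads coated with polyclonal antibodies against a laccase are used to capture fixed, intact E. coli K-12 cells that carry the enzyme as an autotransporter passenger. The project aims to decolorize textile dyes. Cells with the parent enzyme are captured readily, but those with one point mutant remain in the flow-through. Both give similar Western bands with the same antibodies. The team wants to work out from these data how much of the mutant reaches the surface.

The same antibodies meet folded protein on the cells and denatured protein on the blot. Let T be total passenger, f the fraction outside, and a the accessibility of its epitopes after fixation. The blot tracks T, whereas capture rises with T × f × a.

With T normal, failed capture implies only that f × a is small. Blaming f assumes that a is unchanged. Yet one substitution can apparently alter a fold enough to bring a near zero, even for polyclonal antibodies. That mechanism is inferred from sparse evidence, so we need a measurement without a.

Protease supplies one. Treat intact, unfixed cells at 10^9 cells/mL with 20 µg/mL proteinase K at 37°C, until parent passenger disappears while a protease-sensitive periplasmic control remains. Stop digestion and blot. If all exposed passenger is digested, T × (1 − f) survives, so f ≈ 1 − treated band/untreated band.

Corroborate this by staining a distant tag. Export is defective only if the band survives shaving, disappears on digestion after permeabilization, and neither surface tag nor released passenger is found.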